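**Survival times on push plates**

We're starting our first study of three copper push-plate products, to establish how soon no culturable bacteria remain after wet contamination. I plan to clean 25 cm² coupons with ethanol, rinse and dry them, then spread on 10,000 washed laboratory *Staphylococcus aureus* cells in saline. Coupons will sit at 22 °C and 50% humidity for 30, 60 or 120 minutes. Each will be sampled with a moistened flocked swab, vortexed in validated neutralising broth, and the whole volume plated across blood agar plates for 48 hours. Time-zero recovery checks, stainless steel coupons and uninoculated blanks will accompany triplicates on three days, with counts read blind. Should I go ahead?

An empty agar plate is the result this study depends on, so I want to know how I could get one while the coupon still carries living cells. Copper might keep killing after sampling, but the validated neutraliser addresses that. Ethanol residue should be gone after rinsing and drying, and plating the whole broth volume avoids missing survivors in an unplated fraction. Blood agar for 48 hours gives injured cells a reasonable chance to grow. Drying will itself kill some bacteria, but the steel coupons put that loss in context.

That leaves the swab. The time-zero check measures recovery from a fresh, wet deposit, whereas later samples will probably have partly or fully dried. They will also have spent up to two hours on copper. Which assumption does that leave untested? I am assuming that a cell still able to grow after that exposure comes through swabbing and vortexing as well as a fresh one. Neither time-zero nor steel samples contain such cells, so neither can tell me.

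Reasoning cannot say whether this matters much. Limited experimental evidence on copper suggests that medium pressed directly onto the metal often gives orders of magnitude more colonies than a swab, although the methods nearly agree on steel. The likely, unproven explanation is that injured cells recover on gel but die during rubbing and vortexing. Harsher elution would then be no help, and my blank plates could give clearance times that are too short.

I would add separate, unswabbed copper and steel coupons at 30, 60 and 120 minutes and press hydrated Petrifilm onto them. I would report each method separately and call a time point below detection only when the contact cultures are also blank.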